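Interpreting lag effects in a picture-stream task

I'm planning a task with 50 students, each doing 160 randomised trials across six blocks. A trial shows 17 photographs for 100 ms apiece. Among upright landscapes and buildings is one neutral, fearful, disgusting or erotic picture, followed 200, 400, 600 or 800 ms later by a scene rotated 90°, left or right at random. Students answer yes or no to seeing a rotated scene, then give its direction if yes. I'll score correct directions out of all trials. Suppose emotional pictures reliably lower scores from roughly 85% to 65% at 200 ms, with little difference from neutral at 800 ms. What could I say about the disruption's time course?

In a rapid stream, an attention-grabbing picture can interrupt processing of the images just behind it. Varying the lag shows how long this lasts, with neutral trials providing the baseline at each delay.

With 100 ms pictures, you might wonder whether students are simply guessing yes or no. However, they also have to give the direction, so guessing both answers would score about 25%, and always saying yes without seeing anything would score 50%. Both are well below your figures. Because trials are randomised, a general habit of guessing would also apply across conditions, and would not create a 20-point deficit specific to emotional pictures at short lags.

You could therefore say that emotional pictures cause a rapid, short-lived impairment in reporting the target, present 200 ms after picture onset and largely gone by 800 ms. This is the pattern called emotion-induced blindness. Support it with the picture type by lag interaction, and use the emotional minus neutral differences at 400 and 600 ms to describe how quickly performance recovers.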